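The brain slice method is meant to compare how well adult and aged rats can weaken their synapses. That capacity emerges over hours after cutting, more slowly in aged tissue, possibly through changes in resting calcium. Testing both groups at four hours suggests a deficit that has largely gone by six.

The horse assay records light from chemically stimulated neutrophils in blood. Its peak comes near an hour, much later than reported for pigs or deer, and nobody knows why. Stopping at thirty minutes catches only the rise and makes the response look feeble.

I see no shared mechanism, but in both a timetable suited to fast material converts delay into deficiency.

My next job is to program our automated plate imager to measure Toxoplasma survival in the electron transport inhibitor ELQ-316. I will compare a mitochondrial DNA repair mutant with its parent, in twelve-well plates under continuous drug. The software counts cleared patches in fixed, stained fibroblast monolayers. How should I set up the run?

My mutant could be the aged slice, and the customary one-week endpoint the thirty-minute recording. The software would report zero for any parasites that hadn't yet cleared a patch, and I would overestimate killing. I also can't follow one well continuously as they follow the blood, because fixation ends it. I need spare plates.

With atovaquone, repair-deficient Toxoplasma can survive yet produce no plaques by days 5–7, becoming countable at about day 12. For my compound, I must check that timing. I'll allow 4–5 hours of invasion, add inhibitor and leave it on. At days 5 and 7 I'll look through the spares myself for healthy vacuoles, and extend incubation if I find them without clearing. I'll book day 12 provisionally for both treated strains, fix separate vehicle plates at days 5–7, and confirm under the stereomicroscope that the software catches small plaques.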